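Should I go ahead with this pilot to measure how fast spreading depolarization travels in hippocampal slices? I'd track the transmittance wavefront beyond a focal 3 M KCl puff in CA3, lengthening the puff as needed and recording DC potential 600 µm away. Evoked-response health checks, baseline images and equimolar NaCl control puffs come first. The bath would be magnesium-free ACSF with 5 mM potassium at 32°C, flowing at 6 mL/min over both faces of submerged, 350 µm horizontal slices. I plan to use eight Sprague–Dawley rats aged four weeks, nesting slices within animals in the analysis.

A transmittance front moving away from a 3 M KCl puff could have several causes, so I picture one on the screen and consider what else might have made it. Pressure and osmotic effects change light scattering, but equimolar NaCl puffs reproduce those. Passive potassium spread could depolarize nearby tissue, especially with longer puffs, but it should slow and fade with distance under this much flow. A sustained front that reaches 600 µm together with a large negative DC shift would be hard to explain except as spreading depolarization.

The bath gives me more pause. With no magnesium and 5 mM potassium, CA3 is likely to burst, and spontaneous depolarizations are possible. Ordinary epileptiform discharges, however, spread far faster and give smaller optical and DC changes. A spontaneous wave would be unlikely to start at the pipette just as the puff arrives, and the imaging shows its origin. The baseline and control periods also give a view of unprovoked activity. The heightened excitability may well affect velocity, so the number will describe these recording conditions, which is a reasonable scope for a pilot.

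If I saw no wave, I would suspect unhealthy slices, an inadequate stimulus or tissue too resistant to propagate one. Evoked responses address the first, and fast perfusion over both faces of a 350 µm slice at 32°C makes hypoxia unlikely. Lengthening the puff addresses the second. As for the third, CA3 can be reluctant, and submersion washes potassium away, but the raised potassium and unblocked NMDA receptors work directly against those obstacles. Switching to standard ACSF could therefore cost the very waves being measured. Four-week-old rats are mature enough to support them, and the electrode would reveal an event that the optics missed.

Velocity comes from the front's movement beyond the puff, so differing puff lengths need not distort it through uncertain onset times. Eight animals, with slices nested within them, should give a useful first estimate of speed and variability. I would run the pilot as designed.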